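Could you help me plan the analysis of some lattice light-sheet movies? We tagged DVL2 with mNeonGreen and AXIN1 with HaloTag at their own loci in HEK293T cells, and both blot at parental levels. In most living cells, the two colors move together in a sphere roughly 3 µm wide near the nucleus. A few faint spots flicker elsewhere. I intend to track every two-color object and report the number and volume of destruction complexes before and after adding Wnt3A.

Find out what the sphere is before you track it. HEK293 cells and their 293T derivative carry adenoviral E1B-55k, which can pull endogenous DVL2, AXIN1, APC and tankyrase into a perinuclear aggregate, usually single and 1–4 µm wide. Knock-in tagging offers no protection, and two proteins trapped together will also move together. Reports from engineered lines range from prominent bodies to mostly diffuse signal, and a location near the nucleus settles nothing, so your clone needs a direct test.

1. Fix the cells after filming, stain E1B-55k in a spare channel, and register the same cells to their final frames. This identification matters more than any tracking setting.
2. Choose the E1B-55k threshold from an identically stained line without the protein. Segment in 3D and fill internal holes, since your tags may sit inside a shell about 220 nm thick that your microscope may not resolve. Widen the mask according to your resolution and registration error.
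3. Label tracks ending in the mask as E1B-associated and tabulate them separately. Do not sort them by volume alone.
4. Remove those objects before setting the detection threshold for faint spots.
5. Film cells given either of two independent E1B-55k siRNAs or a control, and check depletion on a blot at around 72 hours. Dependent spheres should become rarer as their contents disperse. Mask any residual E1B-55k rods too.
6. Report aggregates, other spots and diffuse fluorescence for at least 100 cells per condition. Include knockdown in the Wnt3A arm, because losing E1B-55k can weaken the signaling response even when resting protein levels look unchanged.
7. Repeat the key measurements in an unrelated, WNT-competent line lacking E1B-55k. Software cannot put sequestered DVL2 back into the cytoplasm.

Describe the surviving tracks as candidate complexes, and remember that diffuse fluorescence may contain complexes below your resolution.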